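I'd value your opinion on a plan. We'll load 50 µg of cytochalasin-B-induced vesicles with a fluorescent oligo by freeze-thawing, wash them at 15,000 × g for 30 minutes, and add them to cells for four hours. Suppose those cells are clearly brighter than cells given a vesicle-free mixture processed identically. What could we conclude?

Any wash before a measurement raises the question of whether the target survives it, since material that fails to collect is scored as absent. Small preps of natural vesicles can lose nearly all their oligo signal in one ultracentrifugation, probably through poor recovery. They are best added unwashed and compared with matched free oligo.

That problem needs particles that are hard to get back. Cytochalasin-B-induced vesicles can be recovered with their cargo under exactly your conditions, so keep the wash.

You could conclude that the vesicles bring oligo to the cells, though not that it reaches the cytosol. Wash the cells, run flow cytometry, and report the fluorescence above your control along with the percentage of positive cells.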